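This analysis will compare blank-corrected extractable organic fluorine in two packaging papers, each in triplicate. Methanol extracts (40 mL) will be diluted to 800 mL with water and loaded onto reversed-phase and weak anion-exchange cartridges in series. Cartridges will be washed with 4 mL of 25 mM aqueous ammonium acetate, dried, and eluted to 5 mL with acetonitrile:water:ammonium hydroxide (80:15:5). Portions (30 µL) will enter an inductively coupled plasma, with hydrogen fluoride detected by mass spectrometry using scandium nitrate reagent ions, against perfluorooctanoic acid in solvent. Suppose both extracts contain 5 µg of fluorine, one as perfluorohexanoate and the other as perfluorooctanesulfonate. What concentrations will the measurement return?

The obvious reading is that 5 µg of fluorine in a final 5 mL gives 1 µg/mL for each paper, or about 30 ng per injection.

That equality would fail if the compounds were recovered differently or gave different signals per fluorine atom. Perfluorohexanoate is the more likely to escape the reversed-phase cartridge, but dilution lowers the methanol to 5%, and the anion exchanger downstream captures what passes through. The small aqueous acetate wash should leave both compounds bound, while the ammoniacal acetonitrile neutralises the exchanger and releases them from both sorbents. At detection, a sulfonate and a carboxylate would respond differently if ionised intact. Here, the plasma breaks both down and their fluorine is measured as hydrogen fluoride, so the response is essentially independent of the parent structure. Perfluorooctanoic acid, expressed as fluorine, is therefore a suitable calibrant for both.

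The obvious reading holds. Both papers should return about 1 µg of fluorine per mL of eluate, indistinguishable within ordinary recovery losses and replicate scatter.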